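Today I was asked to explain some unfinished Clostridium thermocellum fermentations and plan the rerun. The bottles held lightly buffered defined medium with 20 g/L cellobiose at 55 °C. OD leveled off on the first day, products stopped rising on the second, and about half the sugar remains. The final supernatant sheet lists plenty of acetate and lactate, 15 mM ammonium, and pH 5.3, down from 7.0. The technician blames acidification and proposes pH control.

A stall with half the cellobiose left makes me check the nitrogen supply. When nitrogen is withheld to stop this organism growing, fermentation can fail after about a day, possibly because some glycolytic enzymes depend on ammonium. In that situation I would restore urea and arrest growth by limiting sulfur. But these cells are sitting in 15 mM ammonium, so that explanation does not apply, and I have no reason to alter either nutrient.

The technician's reading fits. A pH of 5.3 is well below this organism's preferred range, and a large sugar load in weak buffer readily produces enough acid to get there.

I'll repeat the fermentation in the same medium, holding pH near 7.0 with base, and run an uncontrolled vessel from the same inoculum. I'll follow OD, pH, sugars and products, correcting concentrations for the volume of base added. If the controlled vessel ferments substantially more sugar, that supports acidification as the cause, and we can adopt pH control for this sugar loading.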